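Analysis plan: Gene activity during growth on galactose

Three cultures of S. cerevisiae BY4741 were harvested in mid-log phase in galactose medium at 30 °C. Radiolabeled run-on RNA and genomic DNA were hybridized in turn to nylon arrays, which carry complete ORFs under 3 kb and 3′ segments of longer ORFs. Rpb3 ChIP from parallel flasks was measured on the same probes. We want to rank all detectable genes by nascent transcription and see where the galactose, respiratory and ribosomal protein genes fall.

Ribosomal protein ORFs are mostly short, so the comparison depends on treating lengths fairly. Run-on/DNA ratios ordinarily lose more signal with increasing length than Pol II ChIP does. We will attribute the surplus loss to the assay and remove it along the whole length range. Matching the probe classes at 3 kb alone would still give a 0.4 kb gene an unearned advantage over a 2.5 kb gene.

1. We will form run-on/DNA ratios membrane by membrane, normalize them, and average the three cultures. No per-kilobase division will follow.
2. Coding-region Rpb3 ChIP will define the trend to preserve, because it is free of run-on labeling effects.
3. Both datasets will be expressed as z-scores of log2 signal over their common genes. The run-on log2 mean μ and standard deviation σ will be retained.
4. Complete-ORF and 3′ probes will be modeled separately. Each class will receive two lowess fits against ORF length, one per assay, beginning at a 20% span and broadening where noise requires.
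5. Each gene will be assigned δ, its class's run-on fit minus its ChIP fit at that length. Gene-specific disagreements, such as those caused by inactive polymerases, are thereby preserved.
6. We will report 2^(δ × σ) as the fold error. Unless the fits already agree, final ranks will come from 2^((run-on z − δ) × σ + μ).
7. We will require the resulting length profile to track Rpb3 without an extra break at 3 kb. Spearman correlations with H3K36me3 and a separate Pol II dataset, both from galactose growth, will be reported before and after correction.

That last comparison matters because support comes from a single array platform, and the benefit of the correction itself has not been isolated. Interpretation presumes a genuine ChIP trend and equal elongation speeds, and the double-stranded probes count both strands. Absolute scaling is unnecessary here because it would not alter the order.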